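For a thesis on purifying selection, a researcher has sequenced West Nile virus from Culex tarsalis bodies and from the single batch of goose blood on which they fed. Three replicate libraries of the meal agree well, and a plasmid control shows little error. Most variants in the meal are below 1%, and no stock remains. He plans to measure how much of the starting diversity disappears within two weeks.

Compare all twelve substitution types between the meal and the co-sequenced bodies before accepting the starting diversity.

**1. Why are his controls insufficient?**

A whole batch of bloodmeal can carry false G>U calls, probably from guanine oxidation, regardless of fragmentation method. Replicates share that bias, and the plasmid never contacted blood. The absence of these calls from bodies would mimic purifying selection.

**2. How does he make the comparison?**

He calls each sample at matched depth, keeping rare variants and genome orientation. For each X>Y, he records the count and the fraction of bases at consensus X sites that read Y. He then maps calls by type. Dispersed, rare G>U enriched only in the meal suggests damage. Support for this effect is still narrow, so he filters only if he sees it.

**3. What can he do without a clean baseline?**

He excludes G>U in the affected frequency range from meal and bodies, marking it as uncertain. A 2% cutoff would erase real variation too. He reports diversity (per site, 1 − Σp² for allele frequencies p) with and without G>U and checks whether the loss persists.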